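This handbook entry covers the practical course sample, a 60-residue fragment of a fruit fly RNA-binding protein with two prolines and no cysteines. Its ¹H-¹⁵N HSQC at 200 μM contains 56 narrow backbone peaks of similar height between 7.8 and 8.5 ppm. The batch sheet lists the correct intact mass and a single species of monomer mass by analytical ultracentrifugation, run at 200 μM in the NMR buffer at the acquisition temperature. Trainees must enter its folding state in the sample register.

1. Consider whether a folded core could be invisible. This happens when molecules aggregate and tumble so slowly that only flexible residues give peaks. Suspect samples need another spectrum at about 20 μM with up to 10 mM CHAPS, and a separate detergent-free binding test on a labeled partner.

2. Consult the size measurement, because it addresses that possibility directly. This fragment sediments as a monomer under the conditions of the spectrum. Aggregation therefore cannot explain its appearance, and you can omit dilution and CHAPS.

3. Confirm that the spectrum represents the whole chain. Subtracting two prolines and the amino terminus from 60 leaves 57 expected peaks. With 56 observed, no substantial region is unaccounted for.

4. Register the fragment as predominantly disordered, since sharp, poorly dispersed signals from an entire monomer support that assignment. Include the buffer and temperature, because folding depends on both.

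5. If a folded version is needed, review the construct ends and any cofactor requirement. A missing structural element or ligand can leave a domain unable to fold.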